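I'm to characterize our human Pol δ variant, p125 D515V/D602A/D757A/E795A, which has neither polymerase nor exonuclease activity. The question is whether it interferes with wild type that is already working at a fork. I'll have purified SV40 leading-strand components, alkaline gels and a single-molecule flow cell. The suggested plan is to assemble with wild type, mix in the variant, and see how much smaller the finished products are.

Above all, I need to know when wild type stops if left alone. That means washed replisomes without competitor, alongside ones given variant or the same amount of wild type. Finished products would mislead me, since the variant can occupy vacated primer ends and block further extension without evicting anything.

I expect no eviction. Pol δ–PCNA lasts seconds alone, but minutes with T-antigen, counting pauses. Uninterrupted runs should even measure longer with either added enzyme.

For the gels, I'll pre-assemble 1.5 nM forks at 37°C with 30 nM each of T-antigen, wild type and ΔN-RFC, plus 100 nM each of PCNA and RPA. As synthesis starts, I'll add buffer, 30 nM wild type, or variant titrated around 30 nM, then sample repeatedly. One tube gets variant before assembly, and if that doesn't inhibit, I'll verify the protein. Immediate, dose-dependent shortening would call for a displacement test on washed complexes. Normal growth to a plateau that ignores dose would suggest replacement after dissociation.

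In the flow cell, I'll keep 100 μM dATP and dGTP present throughout. I'll load 30 nM each of wild type and ΔN-RFC with 200 nM PCNA, 10 mM magnesium acetate and 3 mM ATP for 5 minutes. Next comes 20 nM T-antigen for 10 minutes without magnesium or ATP, then a wash of 15 chamber volumes. I'll start at 32°C by restoring magnesium and ATP with 400 nM E. coli SSB, 100 μM dNTPs and either 30 nM competitor or none.

I'll score uninterrupted runs apart from total length across pauses, which changes less. Any gain will be approximate, as baseline runs sit near the roughly 0.2 kb resolution. The variant also somewhat lengthens unwinding, so I'll include T-antigen alone with and without it.

I'll write that the variant displaces wild type only if it ends synthesis sooner than my washed baseline does.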